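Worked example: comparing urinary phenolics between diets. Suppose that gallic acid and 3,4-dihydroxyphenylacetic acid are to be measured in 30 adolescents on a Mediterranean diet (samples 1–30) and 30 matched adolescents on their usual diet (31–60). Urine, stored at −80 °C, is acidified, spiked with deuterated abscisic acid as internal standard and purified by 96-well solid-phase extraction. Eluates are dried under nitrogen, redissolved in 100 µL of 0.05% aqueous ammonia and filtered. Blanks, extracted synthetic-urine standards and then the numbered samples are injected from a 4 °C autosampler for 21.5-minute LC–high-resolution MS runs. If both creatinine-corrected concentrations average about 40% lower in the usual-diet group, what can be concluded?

The detail that stands out is the ammonia used to redissolve the extracts. Even at 0.05%, it gives a pH of roughly 10 to 11. Gallic acid has three adjacent phenolic hydroxyls and 3,4-dihydroxyphenylacetic acid is a catechol, and both oxidize readily in aerated alkaline solution, on a timescale of minutes to hours. Cooling to 4 °C slows this without stopping it.

Is the wait long enough to matter? Sixty injections take 21.5 hours, and because the samples run in numerical order, the usual-diet extracts wait about 11 hours longer on average. With first-order decay, a half-life of roughly 15 hours would produce the entire 40% difference. Losses that fast or faster are quite plausible here, and they push in exactly the observed direction.

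Nothing in the method corrects for this. Deuterated abscisic acid lacks the vulnerable phenolic groups and will not decay in step with the analytes. The standards are injected only at the start, and creatinine corrects only for urine dilution.

No dietary effect can therefore be concluded. One may exist, but it is confounded with time in the autosampler. Fresh aliquots of the frozen urine should be extracted, redissolved in an acidic solvent such as 0.1% formic acid, and injected in randomized order, ideally with isotope-labelled versions of both analytes. A pooled extract injected at intervals would show whether the signal holds steady. A difference that survives that repeat could be linked to diet.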